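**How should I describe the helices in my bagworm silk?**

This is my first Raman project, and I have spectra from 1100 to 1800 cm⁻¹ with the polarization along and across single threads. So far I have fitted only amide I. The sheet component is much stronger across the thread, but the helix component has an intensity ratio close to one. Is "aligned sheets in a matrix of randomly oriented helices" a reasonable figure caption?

**Best answer**

Hold that caption until you have fitted the lower wavenumbers. Your helix component near 1658 cm⁻¹ may contain both α- and 3₁-helices. When they lie along the thread, the first is brighter in parallel and the second in perpendicular, so their sum can have a ratio of one. Amide III balances at a different mixture, which gives you a second test.

Refit 1150–1750 cm⁻¹ in both spectra simultaneously, tying positions, widths and shapes together without rescaling either spectrum. Use about six amide III components, including 1266 and 1241 cm⁻¹, and add 1416 cm⁻¹ and its neighbors. Convert the heights to P = (I∥ − I⊥)/(I∥ + I⊥), with error bars from replicates and about 15 perturbed refits.

If 1266 and 1416 clearly differ from zero, even when you vary nearby widths, your helices are oriented and probably mixed. Your aligned sheets could explain a positive 1241 by themselves. Say "consistent with random" only if all these bands are convincingly isotropic, and otherwise leave the question open.

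This cancellation is not established for every silk. Solid-state ¹³C NMR can help you check whether yours contains both types.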